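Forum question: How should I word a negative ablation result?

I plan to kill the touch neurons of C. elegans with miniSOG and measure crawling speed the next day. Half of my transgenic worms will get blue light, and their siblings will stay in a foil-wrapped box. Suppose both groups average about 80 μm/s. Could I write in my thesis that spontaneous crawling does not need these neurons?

Best answer: Matching speeds arise when both groups are healthy, but also when both are impaired. Worms with miniSOG in their touch neurons can crawl poorly without ever being illuminated. That comes from a single strain, and results differ between labs, so measure yours. Track dark carriers beside transgene-free siblings and wild type, using undisturbed hermaphrodites on food, where losing touch sensation slows worms most clearly. Keep your sentence only if the dark carriers keep pace with both. If they trail either, leave it out and repeat with another line or acute silencing.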